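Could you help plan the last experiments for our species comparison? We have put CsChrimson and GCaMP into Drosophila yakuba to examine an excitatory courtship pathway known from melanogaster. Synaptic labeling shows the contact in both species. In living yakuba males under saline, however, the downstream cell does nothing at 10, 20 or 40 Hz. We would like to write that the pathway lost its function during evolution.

Your traces could equally come from a preserved pathway held down by inhibition, which can conceal a response at all three frequencies. I would test that first.

1. Record from dendrites at the contact in carbogenated saline, keeping axonal measurements separate.
2. Add 150 µM picrotoxin and 50 µM CGP54626 to block fast and slow inhibition. Wait 15 minutes, then repeat your stimulation without washing out. Test the mixture with 300 µM picrotoxin as well.
3. Treat retinal-free males identically. The blockers release spontaneous activity, so a response must follow the light and be absent from these controls.
4. Run both species, matching mating state, with roughly 10-20 males per group. Compare per-fly responses using Holm-corrected Mann-Whitney tests.

These concentrations have little support beyond one connection, so check on a known target that your yakuba preparation stays responsive.

A recovered response would argue against loss of function, although it would not locate the inhibition. Publish it beside the saline traces. Persistent silence would still fall short of proving loss.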